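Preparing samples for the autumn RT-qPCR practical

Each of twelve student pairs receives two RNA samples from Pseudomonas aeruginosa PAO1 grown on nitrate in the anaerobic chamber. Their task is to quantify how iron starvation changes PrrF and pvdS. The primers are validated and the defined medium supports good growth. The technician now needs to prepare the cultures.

1. Retain 5 µM Fe(II) in both cultures. Without it, cells barely grow or induce either target, so sparse growth and reduced iron content cannot certify a batch.
2. Add 1 mM calcium to both, because calprotectin needs it to hold Fe(II) tightly.
3. Treat one with 10 µM calprotectin and one with buffer for 8 hours at 37°C. The protein allows division while driving both targets up steeply.
4. Verify growth and induction yourself before class, because not every lab sees this effect.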